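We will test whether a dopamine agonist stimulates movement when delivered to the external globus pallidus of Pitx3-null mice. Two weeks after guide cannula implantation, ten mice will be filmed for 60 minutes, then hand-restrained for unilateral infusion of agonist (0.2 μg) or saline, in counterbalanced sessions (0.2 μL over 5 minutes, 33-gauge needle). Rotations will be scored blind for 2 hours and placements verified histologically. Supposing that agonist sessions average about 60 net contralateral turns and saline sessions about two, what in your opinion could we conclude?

From the mouse's side, the session begins with an hour to settle, followed by being gripped, having a needle lowered into one hemisphere and receiving fluid for five minutes. It is released aroused, and may freeze, groom or run for some minutes. Its pallidal neurons have meanwhile been slightly compressed and bathed in saline on one side only, which could plausibly make it turn.

However, the same mouse experiences all of this on its saline day and makes about two net turns. The disturbance would need to be roughly thirty times larger to explain your result, and counterbalancing spreads any effect of a second needle pass across both treatments. Stress might modify the size of the drug response, but it should fade early in the two hours. The dopamine deficit is lifelong, so the mouse is still in the state you want to study when it is scored.

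The agonist, meanwhile, enters as a droplet equivalent to a sphere about 0.7 mm across, then diffuses and is gradually cleared. Some could reach the neighbouring dorsal striatum, where denervated neurons are supersensitive. Your small, slow infusion limits this and puts the highest concentration in the pallidum, although histology shows only where the tip was. For spread to explain most of the turning, you would expect a delayed onset and stronger responses from tips nearest the striatal border, both of which you can check in your existing data. This bears on which receptors respond, a narrower question than whether delivery there works.

I would conclude that the agonist, delivered to the external globus pallidus, stimulates contralateral turning in Pitx3-null mice, and that restraint, needle insertion and fluid do not account for it. If you later want to attribute the effect exclusively to pallidal receptors, compare the same dose in the adjacent striatum.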